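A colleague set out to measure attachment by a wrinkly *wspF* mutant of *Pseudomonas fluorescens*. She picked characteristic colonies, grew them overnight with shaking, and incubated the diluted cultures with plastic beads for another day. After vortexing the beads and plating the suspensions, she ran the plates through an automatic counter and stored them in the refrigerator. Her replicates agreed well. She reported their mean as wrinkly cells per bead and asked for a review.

That mean could overstate wrinkly cells by around half, because roughly a third of the colonies may be smooth. Variants that make less matrix can spread within these two days, and attachment does not guarantee their removal. Evidence for that proportion is limited, so she should rescore her plates against equally old ancestral colonies. For each replicate, she should multiply the total by wrinkly / (wrinkly + smooth), then report both counts and the smooth fraction. Next time, she should also plate each dispersed inoculum to learn how mixed it already was.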